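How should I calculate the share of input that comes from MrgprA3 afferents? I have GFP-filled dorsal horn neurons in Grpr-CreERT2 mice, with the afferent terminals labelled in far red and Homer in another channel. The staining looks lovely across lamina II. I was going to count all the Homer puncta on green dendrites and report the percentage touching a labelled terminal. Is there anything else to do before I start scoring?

Your puncta arise only where Homer stains strongly enough to see, and many excitatory synapses on GRPR neurons fall short, despite bright neighbours and normal Homer1 mRNA. Your total would be low, and your percentage could shift either way.

Inject new mice with Cre-dependent PSD95-tagRFP and GFP vectors together. On dendrites expressing both, mark red puncta throughout the tree with the afferent channel off. Then switch it on and divide apposed puncta by all those marked. Extra PSD95 can alter synapses, so compare spine density against GFP-only animals.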